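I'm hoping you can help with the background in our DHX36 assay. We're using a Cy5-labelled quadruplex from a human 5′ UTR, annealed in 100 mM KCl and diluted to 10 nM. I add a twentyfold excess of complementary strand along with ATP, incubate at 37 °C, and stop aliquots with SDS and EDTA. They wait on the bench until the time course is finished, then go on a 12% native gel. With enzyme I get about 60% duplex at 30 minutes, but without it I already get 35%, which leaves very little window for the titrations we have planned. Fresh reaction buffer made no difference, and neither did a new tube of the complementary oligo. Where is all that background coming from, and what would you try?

Most likely the complementary strand is opening the quadruplex by itself. At 200 nM and 37 °C, it can capture molecules whenever they briefly unfold. SDS and EDTA stop the enzyme but not hybridisation, so this continues on the bench. Some substrate may also be unfolded from the start.

One enzyme-free time course will separate these. Stagger the starts so that everything finishes together, and load straight onto a running gel. Include a sample given trap just before loading, and another stopped immediately but left on the bench for your usual wait. Duplex that grows with incubation means invasion during the reaction, extra duplex in the bench sample means a leaky stop, and duplex in the freshly mixed sample suggests poor folding.

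For invasion, try 20 and 50 nM trap at 25 °C, and check that the final reaction still contains 100 mM KCl. DHX36 is usually fast, so sample from 30 seconds to 10 minutes, when your window may be much wider.

For the stop, add an unlabelled decoy at tenfold excess over trap, designed to pair with it but with the G-runs interrupted so that it cannot fold. Check that it leaves preformed duplex intact. Keep samples cold and load promptly, with 10 to 25 mM KCl in the gel and running buffer. Potassium precipitates SDS, especially on ice, so a brief proteinase K digestion is a useful replacement.

For poor folding, anneal at 0.5 µM or less in KCl without magnesium, heating to 95 °C for three minutes and cooling over an hour or two.

If background stays above 10 to 15%, shorten the trap so that it cannot pair with the single-stranded tail, which gives it a foothold and is also where DHX36 loads. Failing that, use a more stable quadruplex for the titrations. Either way, compare initial rates after subtracting a matched enzyme-free control.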